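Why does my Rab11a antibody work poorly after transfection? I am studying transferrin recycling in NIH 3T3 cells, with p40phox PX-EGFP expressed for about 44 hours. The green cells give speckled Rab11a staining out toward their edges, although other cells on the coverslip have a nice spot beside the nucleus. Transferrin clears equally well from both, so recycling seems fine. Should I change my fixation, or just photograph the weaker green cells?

The neighbouring cells show that your fixation and antibody work. The green cells have probably lost their pericentriolar recycling compartment. Expressed PX ties up PI3P, producing much the same effect as blocking Vps34. Clearance misses this because transferrin appears to leave directly from early endosomes, and weaker expressers can be affected too.

Run EGFP alone and PX R57Q alongside your construct. Both should keep the spot. After 45 minutes of transferrin uptake, take z-stacks with γ-tubulin marking the centrosome. Single planes mislead, as roughly a fifth of normal cells keep the compartment under the nucleus.

For each cell, divide background-subtracted juxtanuclear, subnuclear and peripheral Rab11a by total Rab11a. Then calculate 3D Manders coefficients, meaning the fraction of transferrin signal within Rab11a-positive voxels and, with a Rab5 stain, within Rab5-positive voxels. Expect a shift toward enlarged Rab5 endosomes. Graph everything against EGFP intensity, and trust a brightness range only if it matches the controls.

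Very brief expression might help, but that needs testing. The dependable option is EEA1 immunostaining in cells without the construct.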